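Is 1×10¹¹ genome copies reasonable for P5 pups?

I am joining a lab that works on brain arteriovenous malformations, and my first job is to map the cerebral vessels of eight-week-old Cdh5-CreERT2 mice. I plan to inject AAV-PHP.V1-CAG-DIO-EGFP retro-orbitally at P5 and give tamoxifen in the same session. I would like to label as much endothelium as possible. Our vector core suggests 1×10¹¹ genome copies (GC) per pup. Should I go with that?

Each malformation needs only a rare initiating event, so with a KRAS(G12D) vector even 1×10⁹ GC seeds dozens. That is why people wanting adults with a couple of lesions use around 3×10⁷ GC. Your vector carries only EGFP, however, which does not initiate these lesions. You want broad transduction, and ordinary gene-delivery doses are designed for exactly that. Go ahead with the core's suggestion, and check health and labelling at eight weeks in your first litter, as you would with any new lot. Cutting the dose drastically would just leave most vessels unlabelled.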